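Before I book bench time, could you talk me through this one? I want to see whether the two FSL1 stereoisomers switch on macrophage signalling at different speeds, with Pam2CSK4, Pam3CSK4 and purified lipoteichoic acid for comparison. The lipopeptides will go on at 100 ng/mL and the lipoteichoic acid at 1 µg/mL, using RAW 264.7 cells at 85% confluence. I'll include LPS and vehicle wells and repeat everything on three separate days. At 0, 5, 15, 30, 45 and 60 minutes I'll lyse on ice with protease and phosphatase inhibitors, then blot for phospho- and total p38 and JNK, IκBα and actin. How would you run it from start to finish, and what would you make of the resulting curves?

FSL1, Pam2CSK4 and lipoteichoic acid signal mainly through TLR2/6, and Pam3CSK4 through TLR2/1. Both pairs feed through MyD88 to TAK1, which drives p38 and JNK phosphorylation and IκBα destruction, so your blots report how quickly each ligand gets that shared machinery going.

Could an immortalised line distort the comparison? It would have to treat the two isomers differently from normal macrophages. RAW 264.7 cells have functional TLR2/6 and an intact downstream pathway, and both isomers meet the same receptors in the same cells. The exact minutes might shift in primary cells, but there's little reason for the order to change, so I'd go ahead with RAW.

I'd seed low-passage cells the day before, one well per ligand and time, keeping the serum lot constant and avoiding a last-minute medium change. Add ligands in small, prewarmed volumes, staggered so that each gets its exact interval. Your isomers have the same molecular weight, so both will be at roughly 60 nM. Rinse with cold PBS, lyse immediately, clear and load equal protein. Put both isomer series on the same gel, with a shared reference lysate across gels. From unsaturated exposures, normalise phospho to total kinase and IκBα to actin, then plot each day separately and compare onset and peak times.

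I'd expect flat vehicle curves and, with LPS and the active lipopeptides, phosphorylation rising by 5 to 15 minutes, peaking at roughly 15 to 30 and fading by 60. IκBα should fall over the same period and begin returning by 45 to 60. Lipoteichoic acid may be weaker and later. R-FSL1 is the likelier isomer to lead. A similar curve shifted later on all three days means slower activation at this dose, while a lower curve with the same timing means weaker activation. Overlapping curves mean no difference that your sampling intervals can resolve.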